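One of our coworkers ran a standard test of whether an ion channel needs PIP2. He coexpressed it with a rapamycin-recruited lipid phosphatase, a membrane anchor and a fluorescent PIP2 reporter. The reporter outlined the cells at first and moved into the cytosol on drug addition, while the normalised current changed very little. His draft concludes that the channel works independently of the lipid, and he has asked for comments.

The draft needs evidence that the starting current was intact. These enzymes are active before recruitment, and Pseudojanin with its anchor can wipe out most of a sensitive current such as KCNQ1/KCNE1. A flat normalised trace could therefore mean that the loss had already happened. The images cannot exclude this, since a reporter may remain bound at PIP2 levels too low for the channel.

Ask him to run parallel cells containing the channel, the anchor and a phosphatase-dead enzyme. He should patch 10–25 fluorescent cells in each group, however small their currents, and take readings two minutes after break-in with no rapamycin present. After converting currents to pA/pF, he can obtain basal inhibition at each voltage as 1 − (active-group mean / dead-group mean).

A value near zero supports using his ratios, judged against time-matched dead controls. A large value belongs in the paper, and restricts his rapamycin result to the residual current. Some channels escape this effect and reports from different groups are mixed, which is why his own preparation needs the comparison.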